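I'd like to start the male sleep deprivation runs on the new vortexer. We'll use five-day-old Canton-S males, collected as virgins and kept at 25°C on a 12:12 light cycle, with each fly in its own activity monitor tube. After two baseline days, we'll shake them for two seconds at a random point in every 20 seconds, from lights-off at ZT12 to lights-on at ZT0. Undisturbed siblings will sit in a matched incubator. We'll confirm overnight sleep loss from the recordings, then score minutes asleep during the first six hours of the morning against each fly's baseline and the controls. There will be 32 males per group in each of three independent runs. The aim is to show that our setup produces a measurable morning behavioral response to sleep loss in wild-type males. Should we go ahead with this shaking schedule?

Two seconds of shaking in every 20 leaves gaps of well under a minute, far short of the five minutes of inactivity normally scored as sleep. Random timing also makes it harder for the flies to habituate. Provided the vortexer is strong enough to rouse them, covering ZT12 to ZT0 should remove most of their night's sleep.

The main thing that could hide a response is that males already sleep a lot during the day. Their siesta leaves little room for an increase around midday, but your window begins with the morning activity peak, when rested males are usually awake. Deprived flies should settle earlier, and those extra minutes will count in the six-hour total. The shaking may leave them briefly aroused at lights-on, though I would not expect that to dominate the whole window.

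Shaking can also carry a fly through the beam without it walking, so overnight counts may somewhat overstate wakefulness. That would limit a precise claim about minutes lost, but it cannot create counts in the morning, when the vortexer is off. A fly that died or became stuck in its food would look asleep, but it would also fail to resume normal activity, which makes it recognizable in the usual check for dead flies. A few days in the tubes is too short for food drying to be a likely problem, and males leave no larvae to trigger the beam.

Your comparisons cover the other likely explanations. Each fly's baseline accounts for individual differences and stable differences between incubators, while the undisturbed siblings capture changes with age and time in the tubes. Three runs of 32 per group should be ample for a typical rebound and will show whether it repeats. The design does not separate sleep loss from every effect of mechanical stress, but that would matter more for a claim about mechanism than for establishing that this setup gives a measurable morning response.

I am fairly confident you will see more morning sleep in the shaken males, although the gain will probably be much smaller than the amount lost overnight. Go ahead with the schedule as written.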